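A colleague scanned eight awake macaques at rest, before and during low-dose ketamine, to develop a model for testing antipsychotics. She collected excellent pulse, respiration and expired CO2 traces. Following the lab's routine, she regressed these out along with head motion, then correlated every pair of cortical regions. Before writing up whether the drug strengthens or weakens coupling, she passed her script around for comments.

The script cannot yet support a claim about direction. Even excellent traces leave spatially structured artefacts behind, and any that ketamine adds can pass for coupling. In humans, physiological or tissue regression can give mostly increases where independent component analysis (ICA) denoising gives mostly decreases. Whether macaques behave likewise needs checking.

She should run spatial ICA on each run and inspect the noise labels in both states. Her primary model should jointly remove the noise time courses, 24 motion terms and physiological regressors, with data and regressors high-passed at 0.01 Hz. She should then repeat it with physiology alone, tissue signals alone and ICA alone, always retaining motion.

Next, she should phase-randomise each ICA and physiological regressor until it correlates with its original at |r| < 0.1, and add these surrogates to the tissue model. If that mimics ICA, she should suspect nonspecific signal loss.

For each pipeline, she should test atanh(r_drug) − atanh(r_baseline) with false discovery rate correction. Only shared changes count as robust. I would lead with ICA but show every version, since ICA can also remove neural signal.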